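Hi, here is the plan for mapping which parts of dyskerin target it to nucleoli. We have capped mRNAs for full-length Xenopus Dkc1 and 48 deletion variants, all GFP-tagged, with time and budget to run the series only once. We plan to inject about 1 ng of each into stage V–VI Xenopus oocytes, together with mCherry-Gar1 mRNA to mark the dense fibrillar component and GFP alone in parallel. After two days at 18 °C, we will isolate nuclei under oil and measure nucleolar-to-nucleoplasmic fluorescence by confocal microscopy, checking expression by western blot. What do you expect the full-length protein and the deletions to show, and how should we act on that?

The natural expectation is that full-length Dkc1 joins Gar1 in the dense fibrillar component, GFP alone stays diffuse, and deletions of the lysine-rich termini or the RNA-binding core reduce enrichment. That requires the protein to be made, to enter the nucleus, and to reach nucleoli by its normal route.

The first two steps are of little concern. Oocytes translate injected mRNA well over two days, and the western will expose unstable variants. Isolation under oil prevents soluble protein from leaking out, and an import defect will appear as a dim nucleus, distinguishable from bright nucleoplasm with unenriched nucleoli.

The third step is weaker. Dyskerin is normally chaperoned by Shq1 and assembled with Naf1, Nop10 and Nhp2 on nascent H/ACA RNA, with Gar1 joining late. A fully grown oocyte has already stockpiled these particles and may have little capacity to build more. Protein from 1 ng of mRNA could therefore remain largely unassembled, accumulating in the nucleoplasm or aggregating, so that even the full-length construct shows little enrichment. Alternatively, it could stick to nucleoli through its basic tails, or be carried there by excess Gar1, which binds dyskerin directly and has its own nucleolar affinity. The deletions would then map charge or Gar1 binding. Neither the western nor GFP alone would reveal this, and a full-length control run in parallel would fail only after the single series had been spent.

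Whether assembly capacity really is limiting is a guess, but all 48 comparisons depend on it, and testing it takes only a few days. The series should therefore wait for a pilot of full-length Dkc1 at 1 ng and two lower doses, with and without mCherry-Gar1. If it shows clear enrichment in the dense fibrillar component independently of added Gar1, the deletions can proceed at the lowest readily measurable dose. Otherwise, the expression conditions or marker must change first, since the series would risk being uninterpretable.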